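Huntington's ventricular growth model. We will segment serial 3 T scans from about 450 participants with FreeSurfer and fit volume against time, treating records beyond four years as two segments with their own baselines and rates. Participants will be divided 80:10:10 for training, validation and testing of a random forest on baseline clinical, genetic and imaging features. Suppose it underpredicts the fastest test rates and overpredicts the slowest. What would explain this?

A random forest averages training outcomes within leaves and then across trees, so its predictions are narrower than the observed rates. With roughly 360 training participants, only about 18 occupy each extreme 5%, and they are pooled with more ordinary neighbours. If baseline features explained half the variance, even a well-calibrated model would, on average, predict a rate two standard deviations above the mean as only one above.

Measurement noise adds to this. As a rough illustration, a 0.5 mL error per scan gives a slope error of 0.7 mL/year across one year, or 0.2 across three, against growth of perhaps 1–2 mL/year. The observed extremes therefore include errors that no model should reproduce.

Segmenting long records could matter if one person appeared in both training and testing, but dividing by participant keeps their segments together. Shorter segments give somewhat noisier slopes, and some people carry double weight, but the pattern would appear without any segmentation.

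The explanation is ordinary regression towards the mean, arising from incomplete predictors, noisy rates and forest averaging. It does not indicate a biological ceiling or faulty splitting. Plotting observed against predicted rates for the roughly 45 test participants will help: a slope near one indicates appropriate shrinkage, while a clearly steeper slope suggests excess compression, correctable using the validation set.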